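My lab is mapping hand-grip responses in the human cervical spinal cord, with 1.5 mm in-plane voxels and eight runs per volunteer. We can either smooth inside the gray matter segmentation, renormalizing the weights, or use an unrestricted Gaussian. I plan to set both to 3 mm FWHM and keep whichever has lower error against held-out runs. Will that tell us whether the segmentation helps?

It won't by itself. The gray matter horns offer so few neighbors that your masked filter will average much less, and that alone could lower error.

Add two conditions: no smoothing, and an unrestricted Gaussian that removes equally much noise. To find its width, filter repeated white noise on each volunteer's grid and adjust until median output variance in gray matter equals the masked filter's. Check actual residuals too, since cord noise is spatially correlated. The segmentation's benefit here is uncertain, and beating both added conditions would be evidence for it.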